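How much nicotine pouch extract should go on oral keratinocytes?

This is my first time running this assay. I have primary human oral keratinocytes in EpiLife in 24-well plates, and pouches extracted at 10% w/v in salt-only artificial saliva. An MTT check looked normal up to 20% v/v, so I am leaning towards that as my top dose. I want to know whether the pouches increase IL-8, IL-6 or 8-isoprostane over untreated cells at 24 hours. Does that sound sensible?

Your MTT result only supports a viability assay. In this kind of monolayer, 5–20% salt-only saliva can itself produce a dose-dependent IL-8 increase reaching roughly 15-fold while the cells look healthy. That can imitate a pouch effect or bury one. Let blank responses determine your recipe, percentage and model.

1. Reconsider the model. If feasible, use full-thickness oral tissue with complete saliva, which includes mucin and enzymes. It is more physiological and seems not to give a consistent IL-8 rise. It still needs blanks, as IL-6 can drop and undiluted complete saliva can nearly double 8-isoprostane.
2. Titrate pouch-free saliva against all three markers. This step matters most. For monolayers, compare 1, 2.5, 5, 10 and 20% with medium, and don't presume that 5% is inert. For tissues, compare 20–100% apically with buffer, and include air-exposed tissues because liquid alone changes responses.
3. Run pilot supernatants neat, 1:5 and 1:25. Pick dilutions per condition, leaving room for at least 15 times more IL-8 in monolayer blanks.
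4. Set a tolerance from control variability in advance. Divide blank by medium or buffer, and use the highest percentage that passes. If all fail, switch models or extract in medium. Adjusting calcium or osmolality is unproven, since the cause is unknown.
5. If you load more pouches to offset a lower percentage, measure the extract. Tripling the loading may give well under triple the nicotine, and changing recipes can alter what is recovered.
6. Bring every dose to the same total saliva with blank. Report extract divided by matched blank, together with raw concentrations and the vehicle effect.
7. Confirm a clear response to a known inflammatory stimulus in that vehicle, then repeat with other donors.

Treat those sizes as warnings, because the evidence is narrow. The tissues' sensitivity to products is also unestablished, so keep the positive control if you switch.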